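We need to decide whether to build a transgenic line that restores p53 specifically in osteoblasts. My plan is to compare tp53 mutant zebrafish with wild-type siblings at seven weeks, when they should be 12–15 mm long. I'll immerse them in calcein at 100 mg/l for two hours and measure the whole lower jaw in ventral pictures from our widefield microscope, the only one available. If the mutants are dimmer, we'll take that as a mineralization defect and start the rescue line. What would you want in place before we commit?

Before committing, establish that any difference comes from bone. At this size, zebrafish have breeding tubercles on the lower jaw, and bath calcein stains their keratinized caps. Mutation of p53 reduces or abolishes stained tubercles in some fish. Your mutants could therefore look dimmer with normal bone, and you would be building an osteoblast rescue for a skin phenotype.

1. Stain a few seven-week fish of each genotype. Image them from below and from the side at the settings you will use for bone, looking for superficial discs and rows. Include wild types, since dark skin in mutants says nothing about their siblings.
2. If these structures glow, calculate the genotype difference with and without them, and exclude them if that changes it enough to matter. If none glow in either group, restain two weeks later. A second negative result lets you skip masking for this age and protocol. If you cannot run the check, exclude them anyway.
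3. With your microscope, the thing to try is exclusion by position. Map tubercles in reflected light as well as fluorescence, because an unstained disc can light up later. Include shallow ones, as freshly shed tubercles are not spiky.
4. Leave out every area that tubercles occupy at any session, adding a margin for their glow. Keep background regions outside those areas too.
5. Use anatomical landmarks to choose one bone region that is clear in both genotypes. Measure that same region even in mutants with no tubercles, so that you compare the same piece of jaw.
6. At fixed settings, calculate each fish's mean intensity in that region minus its background mean, and compare genotypes.

If the deficit disappears when tubercle areas are left out, the whole-jaw result does not justify the rescue line. If mutants remain dimmer in the clear region, you have evidence of reduced bone labeling on which to base that next experiment.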